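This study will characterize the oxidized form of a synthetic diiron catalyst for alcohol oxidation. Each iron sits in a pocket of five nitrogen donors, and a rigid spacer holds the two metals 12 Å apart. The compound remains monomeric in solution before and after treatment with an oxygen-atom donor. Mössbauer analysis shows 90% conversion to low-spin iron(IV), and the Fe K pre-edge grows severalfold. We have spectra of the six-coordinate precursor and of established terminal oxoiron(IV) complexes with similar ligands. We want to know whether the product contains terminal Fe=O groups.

The assignment will rest on direct comparison of pre-edge area and energy with the references. A large area is ambiguous when two irons can share oxo bridges, because uneven bridge bonds can cause as much 3d–4p mixing as a terminal oxo. These irons are fixed 12 Å apart and the molecules do not associate, so no bridged core can form. The ordinary comparison is appropriate, and we will not build bridged models or measure an Fe–Fe distance.

1. We will calibrate all scans against iron foil and compare successive scans for photoreduction, discarding any in which the edge has moved.

2. We will subtract the background and normalize the edge jump to one, treating product, precursor, and references identically.

3. We will fit each pre-edge with the same peak shape, energy window, and rising-edge function. Repeating the fits with other reasonable baselines will give an uncertainty, which we will take to be at least 10% of the area.

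4. We will correct for the unreacted precursor. At 90% conversion, the product area is (observed area − 0.10 × precursor area)/0.90. Edge normalization already puts this on a per-iron basis.

5. We will compare the corrected area, peak shape, and intensity-weighted energy with those of the oxoiron(IV) references that share the product's spin state and coordination number. The weighted energy is Σ(AE)/ΣA, where A and E are the area and energy of each fitted component.

If the product agrees with those references within uncertainty and lies well above the precursor in area, we will assign terminal Fe=O groups, since a short terminal bond is the expected source of such intensity in this ligand pocket. If it falls short, we will recheck conversion and beam damage before considering a different sixth ligand.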